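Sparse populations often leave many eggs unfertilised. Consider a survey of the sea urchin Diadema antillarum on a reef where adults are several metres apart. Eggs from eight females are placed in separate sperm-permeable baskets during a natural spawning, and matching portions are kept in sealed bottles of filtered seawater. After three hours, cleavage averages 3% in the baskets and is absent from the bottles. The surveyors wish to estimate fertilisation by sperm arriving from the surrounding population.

Before interpreting a low rate, ask whether the egg donor could also have supplied the sperm. In hermaphroditic corals capable of selfing, it may account for every embryo. Sealed controls can still read zero, as selfing sometimes begins after the usual scoring time, and offspring genotypes are then needed to establish the source.

These eggs, however, came from female urchins, which produce no sperm. The standard control correction is therefore appropriate, and parentage testing is unnecessary.

Score a fixed number of eggs, such as 200, from each basket and bottle. Calculate the proportion cleaving normally, and subtract each bottle's value from that of its basket. The bottle accounts for stray sperm introduced during handling and for any division without fertilisation. Average the eight differences, and calculate the confidence interval from the variation among females.

Here the estimate is 3% minus 0%, or 3%. It can be reported directly as fertilisation by surrounding males, for eggs held in baskets at that site during that spawning.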